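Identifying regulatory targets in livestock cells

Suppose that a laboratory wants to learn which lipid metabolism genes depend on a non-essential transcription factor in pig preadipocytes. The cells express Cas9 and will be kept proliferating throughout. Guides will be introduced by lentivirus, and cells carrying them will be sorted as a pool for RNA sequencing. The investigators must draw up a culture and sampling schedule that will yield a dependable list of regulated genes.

The expression signature of a dividing knockout pool can be short-lived. For Gata3 in mouse Hoxb8-FL progenitors, it can be distinct three to five days after infection and gone from the seventh. Allowing an extra week for thorough editing may therefore sacrifice the response being sought. Laboratories differ in what they observe, and in pig cells such fading is a possibility to test.

The default is to sort guide-positive cells on day 4. Much earlier sampling risks residual protein, although day 2 is workable for essential genes, which must be sampled before survival falls. A stable protein still plentiful on day 4 requires a delay until it is depleted, followed by prompt collection.

To evaluate a later date, sort again from the same cultures. On both occasions, compare expression with safe-locus controls of equal age and quantify frameshifts by deep sequencing. If both samples lack a response, examine protein loss first. Accept the later date when the response is undiminished, and use the early sample whenever it has weakened.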